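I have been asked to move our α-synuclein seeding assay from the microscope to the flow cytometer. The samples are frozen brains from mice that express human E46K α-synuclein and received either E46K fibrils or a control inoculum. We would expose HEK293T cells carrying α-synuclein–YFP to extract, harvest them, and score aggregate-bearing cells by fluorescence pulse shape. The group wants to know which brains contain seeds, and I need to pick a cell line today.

I should use full-length α-synuclein–YFP carrying both E46K and A53T. My instinct was to match the seeds with E46K alone, but that line can stay at background even when the brain is full of inclusions.

The likely trouble lies in the culture, so changing instruments will not remove it. HEK293T cells divide roughly daily, and an aggregate that grows slowly could be diluted away before I harvest. E46K should let the reporter take on the seed's fold, while A53T should make it aggregate fast enough to persist. That explanation has not been tested directly, so I want a pilot before spending the samples.

I will expose the double mutant and the E46K line to extract from a brain with histologically confirmed aggregates, alongside control-inoculated brain. After about four days, I will check a few wells under the microscope and run the cells. Each line needs its own gate and background, because baselines differ. I will commit to the double mutant once it separates positive from control, and check any negative brain by staining and blotting.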